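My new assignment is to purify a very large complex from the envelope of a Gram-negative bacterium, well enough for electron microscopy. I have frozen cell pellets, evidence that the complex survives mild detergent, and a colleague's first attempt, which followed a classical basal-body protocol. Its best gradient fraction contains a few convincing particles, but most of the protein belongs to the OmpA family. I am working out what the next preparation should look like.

The usual approach is to give intact cells lysozyme and then add detergent, and its flaw is that the enzyme acts while the wall is hard to reach. Cells can burst with much peptidoglycan uncut. The remnants probably link OmpA-like proteins into particles small enough to escape clarification, yet large enough to pellet with my complex. They can also band beside it.

I will therefore begin with detergent, clear the debris and collect the high-speed pellet. Only then will I digest, resuspending that pellet in pH 7.5 Tris buffer with 500 mM NaCl, 1% dodecyl maltoside, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, I will repellet at about 140,000 × g for 40 minutes. The unlinked proteins should stay in solution, and the pellet will go on to the gradient.

Support for this order is narrow, so I want both versions from one batch of cells on the same gel. If my complex suffers from warming, I will try a longer, cooler digestion.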